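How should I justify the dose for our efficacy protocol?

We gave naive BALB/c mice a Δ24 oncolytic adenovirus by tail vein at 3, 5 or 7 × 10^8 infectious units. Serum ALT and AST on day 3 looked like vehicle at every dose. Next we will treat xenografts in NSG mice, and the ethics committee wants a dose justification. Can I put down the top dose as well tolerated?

Best answer: Not yet. Incoming capsids can kill Kupffer cells, the liver's macrophages, and the accompanying enzyme rise may be gone by day 3. Late injury, linked to viral gene expression in the liver, is a separate risk and can be severe in NSG mice even if BALB/c mice seem spared.

Pilot your intended dose in NSG mice with preset humane endpoints, measuring ALT, AST and LDH against vehicle at both about 12 hours and 48–72 hours. Labs disagree about late injury, so base the justification on those two readings from your own vector and strain.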